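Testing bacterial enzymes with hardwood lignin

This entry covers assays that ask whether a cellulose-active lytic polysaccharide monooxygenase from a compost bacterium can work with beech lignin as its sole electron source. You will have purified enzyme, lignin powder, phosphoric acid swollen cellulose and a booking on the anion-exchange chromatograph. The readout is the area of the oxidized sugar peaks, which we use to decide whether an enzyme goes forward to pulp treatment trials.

The main rule is to wet the lignin only when the cellulose and enzyme can go in with it.

1. Choose a lignin with low molecular weight and many free phenolic groups, if available. Small soluble phenolics appear to relay electrons from the solid to the enzyme.
2. Weigh it in advance if you wish, but store it dry. Do not soak or rinse it. The solid seems poor at replacing lost phenolics, so expect only traces of product from soaked, washed material.
3. Add buffer, cellulose and enzyme in a single session, with a short, uniform delay across tubes. Steeping beforehand sounds like a way to build up phenolics, but a warm day with cellulose can lower the yield even when everything stays in the tube. The reason is unknown. If the enzyme is late, reschedule the entire setup.
4. Begin with 10 mg/mL lignin, 2% w/v cellulose and 25 mg enzyme per gram of cellulose. Shake for 24 hours at pH 5 and 50 °C, adjusting both to your enzyme. Retain liquid and solids, since the extract alone supports limited activity.
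5. Run no-enzyme and no-donor blanks to establish background, and a 1 mM ascorbate reference to show that the enzyme works. Ascorbate should give more product and a few peaks of its own.
6. Validate any unavoidable wait using replicate held and fresh tubes with equal time after enzyme addition. Calculate R = (held area − its blank) / (fresh area − its blank). Accept the wait only when R is about one or higher.
7. To find where the donor activity resides, assay whole lignin, extract and washed solid separately.

This default rests on limited evidence from a fungal enzyme, and experience elsewhere is mixed, so use step 6 to check your own system. Brief or cold waits are untested, and the penalty may not apply with another reductant or hydrogen peroxide.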